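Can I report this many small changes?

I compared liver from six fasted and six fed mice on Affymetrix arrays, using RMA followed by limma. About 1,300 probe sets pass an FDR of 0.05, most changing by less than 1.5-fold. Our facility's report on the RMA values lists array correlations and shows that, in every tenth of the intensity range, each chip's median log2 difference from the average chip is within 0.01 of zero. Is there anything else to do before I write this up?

Best answer: Go ahead with your list. Numerous modest hits are suspect when RMA leaves a bias that varies with brightness, pushing unchanged genes into significance. A plot of log difference against mean log intensity then bends away from zero, and you would subtract lowess curves fitted to genes whose ranks are stable across all chips.

Your facility's report already answers that question. The summarized values center on zero from dim to bright on every chip, so there is no bend to remove. Report the limma results with their fold changes and adjusted p-values.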